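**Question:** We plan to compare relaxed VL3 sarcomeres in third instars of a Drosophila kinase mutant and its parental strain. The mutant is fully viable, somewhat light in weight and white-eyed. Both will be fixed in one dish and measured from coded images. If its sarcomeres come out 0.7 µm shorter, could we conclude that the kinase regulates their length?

**Best answer:** Uneven fixation is the usual objection, but your shared dish covers that. I would look instead at how else the groups differ, because any trait that contributes to a score can pass for the property under test. In visual search, distractible people score well at learning to ignore distractions partly because they have more to ignore.

Your extra trait is size. Smaller third instars can have shorter sarcomeres, so you might credit the kinase with a muscle function when it only affects growth.

Reports are mixed, so plot sarcomere length against fibre length in a pilot. Then compare larval means from VL3 fibres within one preset window, say 400–500 µm. Avoid Tubby controls, whose sarcomeres are short, and measure crawling, because reduced contraction can lengthen sarcomeres. Report matched and unmatched results, and claim an effect beyond size only if it survives matching.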